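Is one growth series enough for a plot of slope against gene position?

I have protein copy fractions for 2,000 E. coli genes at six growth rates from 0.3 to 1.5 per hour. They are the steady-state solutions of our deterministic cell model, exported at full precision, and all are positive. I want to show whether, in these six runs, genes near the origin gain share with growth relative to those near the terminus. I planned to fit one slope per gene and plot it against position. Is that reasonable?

Best answer: Yes, go ahead with that plan.

A single series causes trouble when it consists of measurements and you want to generalize about the organism. Its slopes then contain one laboratory's errors and the quirks of its chosen conditions, which can obscure or reverse a genome-wide pattern. That is when you would fit several datasets separately and combine their slopes by inverse variance.

Your values come from a deterministic model, and your question concerns those very runs. There is no measurement error to average away, and rerunning would return the same numbers. Mixing in published slopes would stop the figure from describing your model.

The ordinary analysis goes like this.

1. Confirm that the copy fractions sum to one in each run. Since all are positive, you need no pseudocount or detection filter.
2. Give each gene a position x along its own chromosome arm, with 0 at the origin and 1 at the terminus.
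3. Regress each gene's ln(fraction) on growth rate μ across the six runs, and keep the slope k. If your model uses typical E. coli replication timing, 0.619μ is a handy predictor, with μ per hour, because dosage alone then gives k = 0.5 − x.
4. Inspect the residuals. Any departure from a line is curvature in the model, so a curved gene's slope summarizes only the range you simulated.
5. Plot k against x, fit an unweighted line, and report its gradient and correlation. Overlay the dosage prediction if it applies.

A downward line means that genes near the origin gain share relative to those near the terminus. Scatter around it reflects differences between genes that your equations produce, so there is no need to subsample runs in search of a signal weakened by noise. Just state in the caption that these are model outputs, and give the growth range.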